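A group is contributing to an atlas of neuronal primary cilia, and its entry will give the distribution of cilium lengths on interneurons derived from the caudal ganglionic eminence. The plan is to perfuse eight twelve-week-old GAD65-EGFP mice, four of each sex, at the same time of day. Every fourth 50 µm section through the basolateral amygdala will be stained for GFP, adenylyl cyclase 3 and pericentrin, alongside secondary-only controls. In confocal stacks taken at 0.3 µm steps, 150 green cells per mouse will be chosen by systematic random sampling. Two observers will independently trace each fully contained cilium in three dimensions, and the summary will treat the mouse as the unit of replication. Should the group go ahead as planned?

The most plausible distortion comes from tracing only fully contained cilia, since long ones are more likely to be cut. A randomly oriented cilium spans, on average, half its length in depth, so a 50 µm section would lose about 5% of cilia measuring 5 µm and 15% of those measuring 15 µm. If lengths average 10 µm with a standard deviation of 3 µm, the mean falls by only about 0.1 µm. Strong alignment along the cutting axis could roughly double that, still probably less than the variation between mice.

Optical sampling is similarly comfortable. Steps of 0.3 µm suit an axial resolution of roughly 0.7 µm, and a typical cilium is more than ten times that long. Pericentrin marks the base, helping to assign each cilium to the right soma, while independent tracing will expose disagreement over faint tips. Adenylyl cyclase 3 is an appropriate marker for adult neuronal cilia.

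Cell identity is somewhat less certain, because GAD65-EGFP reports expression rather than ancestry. The line's reputation rests mainly on cortex and hippocampus, so it is worth asking how much stray expression it would take to spoil a sample from another region. Roughly 85% of basolateral amygdala neurons are principal cells. Suppose the reporter labelled half of the interneurons and just one principal cell in twenty. Every hundred neurons would then include about seven green interneurons and four green principal cells. Those labelling rates are only illustrative, but they show that a small leak could matter far more than truncated cilia. Nothing in the planned panel would expose it, and interneuron subtype markers would merely leave such cells unclassified.

The group should therefore establish identity before tracing. It should stain spare sections from several mice for GFP and the principal neuron marker CaMKII, and count the overlap. Unless that overlap is negligible, CaMKII should join the main panel, with the 150 cells per mouse drawn only from green cells that are clearly negative beside well-stained neighbours.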